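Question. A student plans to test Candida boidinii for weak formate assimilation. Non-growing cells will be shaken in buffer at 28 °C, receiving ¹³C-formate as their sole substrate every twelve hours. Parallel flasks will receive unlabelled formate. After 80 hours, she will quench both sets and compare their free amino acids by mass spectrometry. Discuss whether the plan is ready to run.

Model answer. Natural ¹³C could be mistaken for weak labelling, but the unlabelled flasks account for it. More troubling is the assumption that a process triggered at the outset will still be evident days later. Responses often run their course before they are measured. In zebrafish, for instance, a replication label added after a day of hair cell injury can miss regeneration, probably because the precursors have already copied their DNA.

Here the tracer is present throughout, but the pools recording it are constantly renewed. If assimilation stops early, its signal could be gone by 80 hours, and the yeast would be wrongly judged incapable.

Resting Komagataella phaffii fed only formate loses label from most free metabolites by 72 hours despite top-ups, probably through starvation and dilution with biomass carbon. Candida may do likewise, so the schedule needs revising. She should harvest at about 24 hours, or sooner if formate measurements show consumption collapsing. Additional samples at 2 and 80 hours should establish whether enrichment rises and then falls.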